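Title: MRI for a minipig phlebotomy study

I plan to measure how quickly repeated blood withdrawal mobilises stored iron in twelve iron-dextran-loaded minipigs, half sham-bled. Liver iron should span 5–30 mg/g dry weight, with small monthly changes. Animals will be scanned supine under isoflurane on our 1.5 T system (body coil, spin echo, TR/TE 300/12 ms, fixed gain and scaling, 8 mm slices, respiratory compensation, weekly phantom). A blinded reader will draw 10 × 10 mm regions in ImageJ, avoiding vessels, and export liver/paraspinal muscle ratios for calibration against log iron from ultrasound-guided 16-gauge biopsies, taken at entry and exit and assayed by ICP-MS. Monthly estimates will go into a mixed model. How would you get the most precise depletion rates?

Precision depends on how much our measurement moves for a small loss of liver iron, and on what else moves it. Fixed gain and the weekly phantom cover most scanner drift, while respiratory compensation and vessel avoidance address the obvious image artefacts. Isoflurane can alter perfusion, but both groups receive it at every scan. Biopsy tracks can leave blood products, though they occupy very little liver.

What, then, does dividing by muscle buy us? A reference helps when it cancels variation shared with the liver, such as changes in gain, coil or scaling. We have fixed all three, so there may be little left to cancel. Meanwhile, the ratio inherits everything that varies in muscle alone, including image noise, region placement and tissue composition.

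Our timing makes that trade less attractive. Muscle has a T1 of roughly a second at 1.5 T, so it recovers only about a quarter of its magnetisation in 300 ms. We would be dividing by a weak signal whose scatter could obscure small monthly changes.

I would keep the acquisition, export the two means separately and calibrate log biopsy iron against liver signal alone, with the weekly phantom confirming that the scale holds. We can check that choice against the ratio by leaving out one whole pig at a time and comparing prediction errors across 5–30 mg/g. Unless the ratio predicts better, the liver-only estimates go into the mixed model.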